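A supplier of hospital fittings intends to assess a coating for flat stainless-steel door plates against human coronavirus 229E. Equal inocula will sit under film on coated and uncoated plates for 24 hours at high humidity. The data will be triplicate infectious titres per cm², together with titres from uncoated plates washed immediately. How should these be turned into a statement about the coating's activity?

Let I be the mean log₁₀ titre recovered immediately. Over the day, natural decay removes D logs, the bare surface removes a further S, and the coated surface removes a further A. The final titres are:

Bare = I − D − S

Coated = I − D − A

Subtracting gives bare − coated = A − S. A zero therefore means that the surfaces perform equally, however large both effects are.

S can be very large. Coronavirus OC43 loses roughly 4.5 log on wet stainless-steel filter in 24 hours, compared with under 1 log on plastic. For 229E on flat plates, S needs measuring.

Immediate recovery alone yields only D + S. To split them, incubate identical inocula on inert plastic for the same time, so that plastic = I − D. Then D = I − plastic, S = plastic − bare, and A = plastic − coated. A belongs to the whole coated plate and falls outside the standard calculation.

If bare stays near plastic and well above the detection limit, use the usual subtraction. If they diverge, report both references, and claim a coating benefit only when A exceeds S.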